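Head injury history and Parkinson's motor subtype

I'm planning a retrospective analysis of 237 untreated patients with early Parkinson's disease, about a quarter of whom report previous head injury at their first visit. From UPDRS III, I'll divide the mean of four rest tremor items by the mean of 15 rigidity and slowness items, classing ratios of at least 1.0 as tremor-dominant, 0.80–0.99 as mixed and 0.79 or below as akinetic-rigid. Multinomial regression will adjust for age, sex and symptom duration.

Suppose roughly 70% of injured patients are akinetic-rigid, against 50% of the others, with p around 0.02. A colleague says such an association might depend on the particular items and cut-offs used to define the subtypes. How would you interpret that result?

Let's put the counts on the board: about 41 of 59 injured patients are akinetic-rigid, against 89 of 178 others. That gives an unadjusted odds ratio near 2.3. Now we can ask what each step does besides its intended job.

The cut-offs turn a continuous ratio into labels, so one rating point can switch a borderline patient. But both groups face the same rule, and patients without rest tremor stay akinetic-rigid wherever we reasonably draw the line. Erasing the gap would take a net shift of about 12 injured patients with the others unchanged. A modest change could push p above 0.05, but is unlikely to do that much.

The items also decide what we mean by subtype. A gait-based scheme could give another answer, but it asks another question. Could our slowness items be picking up old injuries? A damaged shoulder might raise a few scores, but averaging over 15 items dilutes that, and medication isn't masking anything.

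Finally, the interview could capture falls caused by the disease itself. Falls are uncommon in early Parkinson's, so they are unlikely to explain 20 percentage points, and we can exclude injuries near or after symptom onset if dates were recorded.

So we would read this as moderate evidence that reported head injury is associated with a more akinetic-rigid presentation, with a difference of roughly 6 to 34 points. It doesn't establish causation. We can keep the planned definition and show the continuous tremor and rigidity-slowness scores alongside it, expecting the direction to hold.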